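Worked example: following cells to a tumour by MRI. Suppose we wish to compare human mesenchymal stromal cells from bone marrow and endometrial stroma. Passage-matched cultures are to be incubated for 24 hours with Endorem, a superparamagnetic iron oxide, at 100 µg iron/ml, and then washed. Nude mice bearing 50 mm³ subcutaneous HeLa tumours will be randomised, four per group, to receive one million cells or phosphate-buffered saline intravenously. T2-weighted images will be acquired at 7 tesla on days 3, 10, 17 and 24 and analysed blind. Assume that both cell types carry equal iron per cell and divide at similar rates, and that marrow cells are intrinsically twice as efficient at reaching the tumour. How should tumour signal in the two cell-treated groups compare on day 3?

Endorem is taken into endosomes, where its iron oxide cores disturb the local magnetic field and speed the transverse relaxation of nearby water. Tissue containing labelled cells therefore darkens on T2-weighted images. With equal iron per cell and similar dilution by division, the iron delivered to a tumour follows the number of cells that arrive.

We might ask whether loading kills enough cells to distort the comparison. To erase a twofold advantage, it would have to disable about half the marrow cells while sparing the endometrial ones. Mesenchymal stromal cells generally tolerate this dextran-coated preparation well at 100 µg iron/ml for 24 hours, and these two populations receive the same treatment and carry the same load. Any small loss should be similar in both, leaving the ratio essentially unchanged.

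Marrow cells should thus deliver about twice as much iron. The increase in relaxation rate, 1/T2, is roughly proportional to iron concentration, but image intensity falls exponentially with that rate, so twice the iron does not mean half the brightness. The darkening will probably be patchy, since only a small fraction of an intravenous dose reaches the tumour.

On day 3, **tumours in the marrow-cell group should have the lower T2-weighted signal**, with more or larger dark areas than those in the endometrial group. Relative to saline controls, their increase in relaxation rate should be roughly twice as large.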